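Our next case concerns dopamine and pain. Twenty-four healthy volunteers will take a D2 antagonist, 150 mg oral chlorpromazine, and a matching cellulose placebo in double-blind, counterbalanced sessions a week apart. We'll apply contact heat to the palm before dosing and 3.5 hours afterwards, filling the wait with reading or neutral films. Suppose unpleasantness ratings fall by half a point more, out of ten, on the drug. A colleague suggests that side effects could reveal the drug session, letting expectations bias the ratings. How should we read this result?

We first ask whether volunteers could really tell the sessions apart. With a drug that produced few sensations, we could let the worry go. But 150 mg of chlorpromazine is a large dose for someone unaccustomed to it, and it also blocks histamine H1, α1-adrenergic and muscarinic receptors. At 3.5 hours, near its peak, we should expect marked drowsiness in most volunteers, often with dizziness and a dry mouth. Each person also experiences the inert placebo, so most will identify the drug session, as will the experimenter.

Could that produce half a point out of ten? Expectation can readily move pain ratings that far, and sedation itself can blunt unpleasantness. Counterbalancing and baseline subtraction remove neither, because both arrive only after the active dose. To separate them from dopamine, we would need a more selective antagonist such as sulpiride, or a sedating active placebo, with sleepiness ratings and session guesses.

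Our colleague is right. Ratings fell on chlorpromazine, but we cannot attribute the fall to D2 blockade.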